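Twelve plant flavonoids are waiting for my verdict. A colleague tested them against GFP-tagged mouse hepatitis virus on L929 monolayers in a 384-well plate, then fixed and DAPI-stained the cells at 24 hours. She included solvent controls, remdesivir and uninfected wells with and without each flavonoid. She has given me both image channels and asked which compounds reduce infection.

A dim well could mean protection, but it could also mean infection has run its course. These cells fuse, die and quickly lose GFP, sometimes leaving dark syncytia on the plastic. Requiring green would put those nuclei among the healthy ones. A flavonoid that quenches fluorescence could fool me too.

So I need to read fusion directly from DAPI. I will preserve clumps during segmentation, link tightly packed nuclei and choose a minimum cluster size that catches syncytia I have outlined manually. Uninfected monolayers of matching density should be almost free of detections, and the flavonoid-only wells will flag unrelated clumping.

My table will show syncytium number and area, GFP area above uninfected background, and nuclei, each divided by imaged area. For the infection columns, I will compute 100 × (solvent − treated) / (solvent − uninfected) using this plate's control means.

Hits should behave as I expect remdesivir to, with less green, fewer syncytia and cells intact. Dim wells full of clusters suggest late infection or quenching, and dim, sparse wells suggest toxicity or detachment. How much GFP misses is uncertain, so I will count dark syncytia on overlays for every treatment.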